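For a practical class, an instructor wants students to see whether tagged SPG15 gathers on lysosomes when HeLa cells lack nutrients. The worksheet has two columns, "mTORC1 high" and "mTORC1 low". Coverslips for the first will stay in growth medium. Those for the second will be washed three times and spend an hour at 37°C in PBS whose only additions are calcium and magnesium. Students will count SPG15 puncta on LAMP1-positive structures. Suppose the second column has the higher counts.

Question 1. When does a sample with low mTORC1 activity give a misleading picture of the response to nutrient loss?

Answer. It misleads when an inhibitor has been used to represent starvation and the two move the protein differently. In cultured human cells, starvation brings AP-5/SPG11/SPG15 onto lysosomes, whereas Torin1 or rapamycin drives it off, even though all three reduce the kinase's activity.

Question 2. Does that problem affect this worksheet?

Answer. No. The second column comes from cells placed in saline with no inhibitor, so the treatment is the very condition the class is asking about. Whether the drugs act by leaving mTORC1 in the way or by changing Rag nucleotide loading makes no difference to cells that never receive them.

Question 3. How should the class proceed, and what would the higher counts mean?

Answer. The ordinary comparison of fed and starved cells answers the question. The students should carry out the two-column exercise as written and read the higher counts as increased recruitment of SPG15 to lysosomes during starvation.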